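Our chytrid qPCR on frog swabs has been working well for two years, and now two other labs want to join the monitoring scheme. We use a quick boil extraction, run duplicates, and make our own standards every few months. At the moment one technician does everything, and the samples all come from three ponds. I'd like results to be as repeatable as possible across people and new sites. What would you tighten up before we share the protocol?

I'd tighten the standards first, because homemade batches can drift and will differ between labs. Share one quantified synthetic standard, frozen in single-use aliquots in low-bind tubes with carrier, and run it against your current one to keep your two years of data comparable. Report ITS copies per swab, since copies per zoospore vary among strains.

Next comes inhibition, as boil extracts that work at three ponds may fail at muddier or peatier ones. Add an internal amplification control, fix the dilution (1:10 is usual), and include BSA at about 400 ng/µL. Keep column extraction for sites that stay inhibited.

Have someone watch your technician and write down the unwritten habits, then have a newcomer work from that text alone. Specify swab type, stroke count, body areas, fresh gloves per frog, storage, extraction volumes and master mix.

Agree on calling rules too. I'd require field and extraction blanks, no-template controls, a shared low positive and 90 to 110% efficiency. Rerun any sample with only one positive duplicate, and report it as equivocal if unresolved. Each lab should establish its own detection limit.

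Before pooling any data, send everyone about 20 blinded swabs, including negatives and loads near that limit, and repeat this yearly. Sending extracts alongside them shows whether disagreements come from extraction or PCR.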